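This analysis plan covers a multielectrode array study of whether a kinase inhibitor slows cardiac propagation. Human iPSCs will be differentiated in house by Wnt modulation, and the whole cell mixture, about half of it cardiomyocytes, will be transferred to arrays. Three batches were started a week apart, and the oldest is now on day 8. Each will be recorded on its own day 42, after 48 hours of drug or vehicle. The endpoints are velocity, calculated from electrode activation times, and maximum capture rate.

**Eligibility.** Arrays enter the primary analysis only if seeded on differentiation days 12-18 and cultured for at least 10 days afterwards. Each batch will be transferred on its own day 15, once beating is coordinated, and remain on the arrays for 27 days.

**Rationale.** Seeding shortly before dosing would free up arrays, but mixed cultures dissociated beyond roughly day 20 often rebuild as weakly linked clusters. Individual electrodes may still show healthy spikes while waves detour or fail between them, imitating drug toxicity. Seeding all batches on one calendar date would also give them different dissociation ages.

**Quality checks.** Before dosing, arrays must follow 60 and 100 bpm pacing beat for beat, with orderly activation across electrodes. Sister sheets will be optically mapped alongside undissociated wells of equal age. We will then compare changes from baseline between drug and vehicle within each batch.

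**Uncertainty.** The window derives from one laboratory's optical work. We will verify it on arrays seeded on days 14, 18 and 24, all recorded on day 42.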